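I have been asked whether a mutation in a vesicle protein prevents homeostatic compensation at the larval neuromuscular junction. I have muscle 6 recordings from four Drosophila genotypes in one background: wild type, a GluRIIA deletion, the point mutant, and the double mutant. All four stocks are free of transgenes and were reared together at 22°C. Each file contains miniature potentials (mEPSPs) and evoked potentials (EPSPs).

I should use the ordinary comparisons, testing the deletion against wild type and the double mutant against the point mutant.

Would anything shift those baselines? A muscle Gal4 driver could, since it can shrink minis and raise release by itself, especially after warm rearing. Rearing near 30°C can also weaken compensation for impaired receptors, making an innocent gene look essential. But these larvae carry no driver and grew at 22°C, so I need neither a driver control nor a cooler repeat.

For each junction, I will divide mean EPSP by mean mEPSP to get quantal content. Within each pair, I will express quantal size and content as ratios to the genotype with intact receptors, calling them m and q. Full compensation gives q near 1/m, so halved minis should be met by doubled release. If the deletion alone compensates, while the double mutant has similarly reduced minis and q near 1, I will report that the mutation blocks compensation.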